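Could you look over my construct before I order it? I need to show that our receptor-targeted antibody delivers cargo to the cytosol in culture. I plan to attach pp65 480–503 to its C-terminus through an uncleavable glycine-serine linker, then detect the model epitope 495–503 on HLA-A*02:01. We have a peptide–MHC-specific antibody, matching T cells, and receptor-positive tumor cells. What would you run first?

A quick positive with 480–503 would credit your carrier with delivery that may never have happened. Residue 503 is the C-terminal anchor, and leaving it exposed lets the fusion load surface HLA despite the uncleavable linker.

1. Order approximately 480–516 instead. The native tail blocks external loading and makes proteasomal cleavage necessary. It needs at least seven residues to be processed, preferably 13–16. Include a few lengths, as these figures come from one antibody platform.
2. Incubate parallel cultures at 4 °C for 3 hours and 37 °C for 18 hours. Use about 4 µM for staining or 0.2–1 µM for T cells. Advance the strongest warm-positive, cold-negative fusion.
3. Require background readings from an escape-deficient carrier and from receptor-negative HLA-A*02:01 cells, plus a substantial drop with TAP knockout.
4. Inhibit the proteasome, ERAP1, and ER-to-Golgi transport separately. Each should nearly eliminate activation while sparing responses to pulsed minimal peptide. Partial inhibition suggests mixed routes. Read interferon-gamma, because drug toxicity distorts killing.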